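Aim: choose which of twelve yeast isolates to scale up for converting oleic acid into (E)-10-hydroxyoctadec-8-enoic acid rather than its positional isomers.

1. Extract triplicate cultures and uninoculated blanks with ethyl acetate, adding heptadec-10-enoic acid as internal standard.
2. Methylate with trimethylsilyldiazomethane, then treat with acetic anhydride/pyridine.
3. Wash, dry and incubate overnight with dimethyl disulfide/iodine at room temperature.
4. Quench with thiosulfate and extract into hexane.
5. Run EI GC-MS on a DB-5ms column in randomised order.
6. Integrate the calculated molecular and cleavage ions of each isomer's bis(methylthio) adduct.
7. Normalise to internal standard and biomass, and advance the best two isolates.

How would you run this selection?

We can walk the desired product through the tubes. Ethyl acetate extraction is reasonable, the blanks account for oleate oxidation without cells, and methylation should leave the double bond alone. Acetylation then turns the C10 hydroxyl into a better leaving group, immediately beside the C8–C9 double bond.

That allylic acetate now spends a night with iodine and dimethyl disulfide. An isolated double bond would simply gain two methylthio groups. Here, the molecule can also lose acetate and undergo substitution or rearrangement, followed by further addition. Much of it may no longer be the adduct whose ions we calculated. Worse, the 10-acetoxy-8-ene and 8-acetoxy-9-ene can pass through the same allylic cation spanning C8 to C10, erasing the distinction we are selecting for. Searching for different product ions would not reliably restore it.

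Would the internal standard warn us? Heptadecenoate has no allylic oxygen, so it should react cleanly and make the procedure look healthy. Meanwhile, a good producer could appear poor. The column is suitable for these esters, and thiosulfate should stop the reaction, but neither can undo the overnight chemistry.

Fortunately, the hydroxyl can report its own position. As a trimethylsilyl ether, the target methyl ester should cleave beside that carbon to give a strong ion at m/z 271, compared with 241 for the 8-hydroxy-9-ene and 227 for the 9-hydroxy-10-ene.

I would therefore replace acetylation and the disulfide treatment with BSTFA silylation after methylation, ranking isolates on target yield and isomer share from those ions. As one precaution, we should first run an authentic or NMR-verified target sample to establish its response and retention time, since these fragments do not prove E geometry. I am fairly confident that the original route risks misranking the isolates, although the extent of rearrangement is uncertain.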